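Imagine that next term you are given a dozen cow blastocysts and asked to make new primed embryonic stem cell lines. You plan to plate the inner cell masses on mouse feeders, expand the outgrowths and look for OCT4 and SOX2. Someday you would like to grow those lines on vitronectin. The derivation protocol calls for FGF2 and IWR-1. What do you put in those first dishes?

You put in both. You may remember that established lines can keep their markers without IWR-1 for four to five passages on vitronectin with FGF2 and Activin A. Different labs get different answers there, so you would check your own line when that day came. But look at today's job. You are deriving lines, and you are doing it on mouse feeders, where even established cells lose OCT4 and SOX2 without the inhibitor. Don't spend scarce embryos on leaving it out. Follow the protocol, and add IWR-1 from the first plating.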